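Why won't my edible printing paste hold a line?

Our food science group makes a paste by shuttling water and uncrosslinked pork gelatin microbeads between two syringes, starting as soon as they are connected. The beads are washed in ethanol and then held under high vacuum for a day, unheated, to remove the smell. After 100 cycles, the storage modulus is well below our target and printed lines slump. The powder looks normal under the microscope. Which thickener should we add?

Before adding anything, let the powder stand in its water for 60 minutes, then mix. High vacuum slows gelatin's wetting even without heat, and shear only joins hydrated beads, so your mixing probably ends before many can stick. A thickener would leave that delay in place. Evidence across gelatin grades is thin, so compare soaked and unsoaked portions with equal cycles and trapped air.

For paste you can mix instantly, air-dry future beads in a thin, ventilated layer for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Confirm stable mass and skip the vacuum.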